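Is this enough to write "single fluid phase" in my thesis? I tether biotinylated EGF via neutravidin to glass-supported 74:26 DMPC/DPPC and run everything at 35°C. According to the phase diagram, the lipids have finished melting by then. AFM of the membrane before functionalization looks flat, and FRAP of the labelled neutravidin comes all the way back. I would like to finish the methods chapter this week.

Not yet, because your AFM sample lacked the protein. So near melting, neutravidin can apparently trigger gel nanodomains, and FRAP still comes back because anchors slip around them.

Repeat the AFM at 35°C on one sample, before and about an hour after adding your normal protein amount. Then bleach equal-sized spots on your blend and on identically coated pure DMPC at that temperature. Fresh domains plus consistently longer half-times would argue against one phase. The evidence for gel is indirect, so see whether heating reversibly erases them. Meanwhile, write "connected fluid that may contain gel nanodomains."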